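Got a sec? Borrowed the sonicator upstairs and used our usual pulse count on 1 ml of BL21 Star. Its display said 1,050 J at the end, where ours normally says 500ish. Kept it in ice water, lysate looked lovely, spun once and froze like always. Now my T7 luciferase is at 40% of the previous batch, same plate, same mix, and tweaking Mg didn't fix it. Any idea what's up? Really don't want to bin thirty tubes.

You probably over-sonicated it. Pulse counts don't transfer between machines, and double the energy can cut activity even in ice water, while leaving a lovely clear lysate.

Keep the tubes and try a run-off on one: 37°C for an hour, then 12,000 g for 10 minutes at 4°C, keeping the supernatant. BL21 Star normally doesn't need this, but after over-sonication it can recover some activity, possibly by clearing interfering material. It's usually done before freezing, so compare with an untreated tube before treating more.

Failing that, try about a quarter more extract, and added T7 polymerase if you have some. If polymerase helps, supplement the rest. Even at 40%, they're fine for luciferase screens and template checks within the batch, but make fresh extract for demanding work.

Next time, stop at about 500 J for 1 ml and skip run-off, using 10 second pulses with at least equal rests. If you're upstairs again, compare 350, 500 and 700 J first, as displayed joules aren't identical between instruments.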